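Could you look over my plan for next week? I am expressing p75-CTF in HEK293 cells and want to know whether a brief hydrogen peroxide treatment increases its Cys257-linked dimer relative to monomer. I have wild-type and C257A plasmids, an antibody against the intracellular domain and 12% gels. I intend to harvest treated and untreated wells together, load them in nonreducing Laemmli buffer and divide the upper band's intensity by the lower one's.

The change that matters most is to put 1% β-mercaptoethanol in your sample buffer. Leaving reductant out seems safest for a disulfide, but p75-CTF can then run as a heavy smear with little monomer, probably because it is caught in large aggregates. Your denominator would be too small, and any difference in smearing could pass for a peroxide effect. The transmembrane Cys257 link tolerates enough β-mercaptoethanol to clear that smear.

1. Lyse on ice with protease inhibitors and 10 mM iodoacetamide. This limits new disulfides after lysis, but you cannot count on it to stop smearing.
2. Split one lysate into final concentrations of 0%, 1% and 5% β-mercaptoethanol. Leave blank lanes between them, since reductant diffuses. This pilot matters because 1% comes from a single laboratory, without a reported titration.
3. Probe with your intracellular domain antibody. At 1%, you want a cleaner lane, distinct monomer at 25–30 kDa and dimer around 50 kDa. Go lower if you lose the dimer, and a little higher if the smear remains.
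4. Check that full reduction removes the upper band and that C257A lacks it.
5. Prepare all peroxide and control samples at the same concentration. For 1%, mix 30 µL of lysate with 10 µL of 4× buffer containing 4% β-mercaptoethanol. Avoid swapping in equimolar DTT, as even 20 mM can reduce purified dimers.
6. Give every tube the same heating and the same wait before loading, since both influence partial reduction.

If the dimer is faint, include a separate well treated with 10 µM compound E for 16 hours. Blocking γ-secretase accumulates dimer, although it alters the biology, so use it only as a positive control.

Express the outcome as a change in ratio between identically handled samples, and state the reductant concentration. The blot will not give the absolute dimer fraction in living cells.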